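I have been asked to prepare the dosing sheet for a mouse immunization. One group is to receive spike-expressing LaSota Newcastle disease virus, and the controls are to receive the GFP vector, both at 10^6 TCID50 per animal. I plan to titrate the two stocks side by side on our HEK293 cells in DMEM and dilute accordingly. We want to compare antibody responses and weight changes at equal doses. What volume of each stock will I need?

My volumes depend entirely on the titers, and running both stocks on the same cells does not make those titers comparable. The spike vector reads lower on HEK293 in DMEM than on Vero in VP-SFM, while the GFP vector reads similarly on both by day 7. I would therefore give the vaccine group more virus than the controls under the same nominal dose. Extra weight loss or a stronger response to the vector could then be wrongly credited to the insert. A well-behaved GFP plate would give me no warning, because only the vaccine construct can show whether an assay suits it.

So both stocks go onto adherent Vero. I will seed 15,000 cells per well in 100 µL VP-SFM with 4 mM GlutaMAX, then replace that the next day with 100 µL of tenfold dilutions containing 1 µg/mL trypsin, keeping uninfected controls. After incubation at 37 °C in 5% CO2, with scoring on days 4 and 7, Spearman–Kärber gives me TCID50 per mL. On the sheet, the mL of stock per mouse will be 10^6 divided by that stock's Vero titer.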